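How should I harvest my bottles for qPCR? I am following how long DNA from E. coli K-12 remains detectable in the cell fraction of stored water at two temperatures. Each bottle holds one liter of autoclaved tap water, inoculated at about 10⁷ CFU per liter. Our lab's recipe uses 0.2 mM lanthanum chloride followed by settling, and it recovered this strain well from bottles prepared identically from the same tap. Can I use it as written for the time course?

Yes, go ahead with your recipe. The known trouble arises when a procedure checked in autoclaved tap water is transferred to fresh tap water. There, lanthanum alone can give no enrichment, probably for lack of alkalinity, and adding 20 mM sodium bicarbonate first greatly improves capture. Your experimental bottles are themselves autoclaved, and you have checked the same strain in the same water. You are making no such transfer, so you have no reason to change the chemistry.

At each time point, work through these steps.

1. Add 2 mL of 100 mM lanthanum chloride to the liter, giving 0.2 mM.
2. Mix the bottle for 20 minutes.
3. Leave it standing for 60 minutes so that the flocs settle.
4. Gently remove the top 900 mL and set aside an aliquot of it.
5. Resuspend the last 100 mL thoroughly, because an uneven suspension gives an unrepresentative sample.
6. Extract a measured portion, run the qPCR, and scale the result to the whole floc volume.

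For routine quality control, assay the saved upper liquid too. Multiply concentration by volume to get the copies in each phase, then calculate:

Capture (%) = 100 × floc copies / (floc copies + supernatant copies)

More than 60% is a reasonable target. Because you retain a tenth of the volume, a result around 10% would mean that nothing was concentrated. If one phase is negative, record capture as undetermined and check it with a control spiked at 10⁶ to 10⁷ CFU per liter.

That percentage describes only the split between phases. If you want absolute numbers per bottle, also determine overall recovery by comparing a processed spike with one extracted directly, and divide by that fraction.

Take some care with late time points. Performance around 10³ to 10⁴ cells per liter is poorly characterized and nondetects can be common, so include a low-level control before concluding that the target has disappeared.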